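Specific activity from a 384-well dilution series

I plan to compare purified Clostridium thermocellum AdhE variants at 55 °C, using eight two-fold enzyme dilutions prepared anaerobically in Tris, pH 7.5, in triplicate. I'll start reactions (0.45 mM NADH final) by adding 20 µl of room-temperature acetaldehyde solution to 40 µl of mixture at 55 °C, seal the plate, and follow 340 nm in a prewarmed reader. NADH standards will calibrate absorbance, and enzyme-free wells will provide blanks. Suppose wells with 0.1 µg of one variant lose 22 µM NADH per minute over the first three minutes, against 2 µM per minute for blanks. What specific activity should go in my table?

Let's do the arithmetic first. Subtracting the blank leaves 20 µM per minute, which in 60 µl is 1.2 nmol per minute. Dividing by 0.1 µg gives 12 µmol per minute per mg.

Now we can check whether anything runs out or swamps the signal. Three minutes uses 66 of the 450 µM NADH, about 15%, so depletion is modest. The blank is only 9% of the total rate, so it hardly matters here, although three or four further dilutions would bring the enzyme rate down to its level.

What temperature does that rate belong to? Mixing 40 µl at 55 °C with 20 µl at about 22 °C gives 44 °C. The warm plastic returns a little heat, but handling and sealing lose some. Each well holds about 0.25 joules per degree, and a reader warming it through air and plastic supplies very roughly a milliwatt per degree of difference. That gives a recovery time constant of around four minutes, as long as our whole measurement or longer. We are probably measuring at an average of roughly 45 to 50 °C.

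If the rate approximately doubles per ten degrees, the activity at 55 °C would be roughly 1.4 to 2 times higher. Neither the blanks nor the NADH standards correct this, and variants with different temperature responses would be affected unequally.

So we shouldn't enter 12 U/mg as the activity at 55 °C. We can record it as an apparent activity during warm-up, but the true value needs measuring. We should start with a very small addition or prewarm the acetaldehyde in a tightly closed vessel, since it is so volatile, and check a dummy well with a fine thermocouple. We then fit slopes only after the temperature settles, using dilutions that retain ample NADH, clearly exceed the blank and give rates proportional to enzyme amount.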